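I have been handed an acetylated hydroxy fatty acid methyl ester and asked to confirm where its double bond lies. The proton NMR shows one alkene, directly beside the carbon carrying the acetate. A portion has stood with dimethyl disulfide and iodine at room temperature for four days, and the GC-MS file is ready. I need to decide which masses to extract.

My habit is to add 94, but this acetate is allylic, so it mostly trades acetate for SMe and stays unsaturated. I should extract the starting mass minus 12, expecting two isomeric thioethers with sulfur at opposite ends of the allylic unit. Tris(methylthio) products, another 94 higher, will still be minor after four days. The pair locates only three carbons, so I need the oxygen position from a hydrogenated portion.

Would the free alcohol help? It gives mainly the normal bis(methylthio) adduct, but acid hydrolysis would destroy that and leave me mostly thioethers again.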